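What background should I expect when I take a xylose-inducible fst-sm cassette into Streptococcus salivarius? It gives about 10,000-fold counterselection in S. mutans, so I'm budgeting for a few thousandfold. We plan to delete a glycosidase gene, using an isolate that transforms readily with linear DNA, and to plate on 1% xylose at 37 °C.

**Best answer:** Most people would fret about DNA uptake, but your isolate transforms well.

The weak point is estimating performance by taking a little off a relative's figure. A switch that must spare cells until induced, and then stop them, can lose nearly all its effect in a new host. If yours does, the xylose plates will be covered with parental cells, and your estimate will be out by three or four logs.

I can't give you a number for S. salivarius, but I can give you grounds for suspicion. Cassettes carrying XylR(A7S) and XylR(A7T) can be indistinguishable in S. mutans. In S. gordonii, that one residue separates almost no selection from about a thousandfold with A7T, possibly through repressor stringency.

Sequence your cassette to learn which you have, and insert both variants at the glycosidase locus. For several clones of each, divide CFU/mL without xylose by CFU/mL with it. Use one that reaches 1,000 and grows normally uninduced, and allow for the possibility that neither will.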